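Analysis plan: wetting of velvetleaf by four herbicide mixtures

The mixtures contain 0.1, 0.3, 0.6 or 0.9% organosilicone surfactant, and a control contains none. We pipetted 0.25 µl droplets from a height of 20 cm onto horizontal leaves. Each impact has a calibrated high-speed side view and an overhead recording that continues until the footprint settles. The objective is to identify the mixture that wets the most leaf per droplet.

The primary outcome will be wetted area, A, traced from above at one common time after settling. Mixtures will be ranked by mean A, with the gain reported at each concentration step.

We will not rank by spread diameter divided by imaged pre-impact diameter, D₀. Pipetting can trap air in surfactant droplets, particularly at higher concentrations, enlarging D₀ without adding liquid. That ratio can therefore fall while coverage improves, and replication will not remove the bias.

Any normalisation will use the diameter calculated from liquid volume, Dₗ = (6V/π)^(1/3), here 0.782 mm. The dimensionless outcome will be √(4A/π)/Dₗ.

Because evidence for trapped air is qualitative and narrow, we will inspect our own pre-impact frames. Droplets exceeding Dₗ by more than the control scatter will be flagged, and their air fraction estimated as 1 − (Dₗ/D₀)³. If they show no bubbles, we will weigh a batch to verify delivery. We will also repeat the ranking with bubble-free droplets, since bursting can enlarge footprints. Conclusions will apply to pipetted droplets only.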